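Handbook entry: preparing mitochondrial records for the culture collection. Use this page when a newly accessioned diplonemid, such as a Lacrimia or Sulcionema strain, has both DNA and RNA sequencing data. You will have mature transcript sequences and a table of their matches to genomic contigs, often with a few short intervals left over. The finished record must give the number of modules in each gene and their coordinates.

1. Start with the modules bordering each interval. Aligners stop at dense editing clusters, so counting every leftover as a module can inflate the total.
2. Retrieve both gap-facing genomic flanks in transcript orientation, each somewhat longer than the interval, because either may supply bases.
3. Convert G to A and T to C in flanks and cDNA, then extend without gaps. This hides A-to-I and C-to-U changes.
4. Restore the letters and accept only DNA A to cDNA G and DNA C to cDNA T, since recoding also hides the reverse changes. Distrust fits of a few bases, which arise easily by chance.
5. Enlarge modules that fit, keeping the count. Note junctional T runs separately, since appended uridines can reach about 50 nucleotides, and flag ambiguous boundaries.
6. Check DNA reads to exclude variants, and remap RNA tolerantly to find precursors linking module, extension and flank.
7. Search all contigs and raw DNA reads tolerantly for anything left, listing it as unassigned meanwhile. Evidence for false mini-modules comes from one species, so test every interval.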